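An immunologist would naturally assume that two alpha-1-antitrypsin products are equivalent once concentration and buffer match. Yet medium from blood cells treated with one can dampen an inflammatory signal, while medium made with another does little. The probable reason is a reactive sulfur group left free by certain purification methods.

Lactoferrin, an iron-binding milk protein, holds a similar surprise. Pure, intact material can inhibit yeasts far more weakly than dairy powder of similar iron-binding capacity, probably because the powder includes potent fragments.

In both cases, manufacturing history affects activity in a way that the protein's name doesn't reveal.

**Exercise**

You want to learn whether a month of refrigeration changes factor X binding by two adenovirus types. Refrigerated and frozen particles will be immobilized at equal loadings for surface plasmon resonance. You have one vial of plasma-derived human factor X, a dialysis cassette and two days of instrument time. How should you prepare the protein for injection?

**Solution**

Every result will depend on one commercial preparation, and anything left by its manufacture will be counted as the behaviour of the protein itself.

The counterpart of the free sulfur group or the fragments is factor Xa, an active protease that can accompany factor X at levels a gel misses. The resemblance is one of pattern only: Xa may cut susceptible capsids, but this is unproven, and the error's direction is unknown. Distorted curves could lead you to misjudge which type stores better.

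Because Xa interferes with some adenovirus types and not others, a common vial does not make the comparison fair. Treat the protein for all samples.

- Add the irreversible inhibitor GGACK to 125 µM and incubate for 30 minutes on ice.
- Dialyze at 4°C against 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4.
- Measure the concentration at 280 nm before diluting.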